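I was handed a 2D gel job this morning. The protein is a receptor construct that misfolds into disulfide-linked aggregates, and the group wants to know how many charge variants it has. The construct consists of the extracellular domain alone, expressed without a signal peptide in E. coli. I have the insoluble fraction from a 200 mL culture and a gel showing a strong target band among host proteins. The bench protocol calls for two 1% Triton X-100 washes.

Is there any reason to change those washes? I would avoid Triton for misfolded, membrane-anchored proteins in yeast membranes. There it can enlarge disulfide-linked aggregates until reducing focusing buffer no longer dissolves them, probably by letting exposed transmembrane segments stick together.

This construct is only the extracellular domain, made in the bacterial cytoplasm. It has no anchor and is not embedded in a membrane. These are ordinary inclusion bodies, and Triton will do its usual job of removing lipids and contaminating membrane proteins. I'll follow the bench protocol.

I'll wash twice with 1% Triton, collecting the pellet each time, and then rinse with low-salt buffer to remove leftover detergent and salt. Next I'll dissolve it in 7 M urea, 2 M thiourea, 2% CHAPS and 75 mM DTT for an hour at room temperature. I won't heat it, since carbamylation in warm urea would create false charge variants. After clarifying, I'll measure the protein, add ampholytes to 0.5% and load lightly so that neighboring spots stay distinct.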